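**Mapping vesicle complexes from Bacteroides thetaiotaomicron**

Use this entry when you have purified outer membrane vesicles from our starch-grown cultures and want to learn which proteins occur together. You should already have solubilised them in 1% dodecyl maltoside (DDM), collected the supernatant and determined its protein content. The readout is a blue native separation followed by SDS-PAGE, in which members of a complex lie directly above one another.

Most people load the supernatant directly, but it can streak and hide complexes. Solubilised lipid, which clearing spins leave behind, is the suspected culprit. Wash first, working cold.

1. Put aside an untreated aliquot, because the evidence for washing is narrow and needs checking here.
2. **Add 1.8 ml of native sample buffer containing 0.5% DDM to 200 µl of extract.** The detergent keeps complexes soluble during dilution.
3. **Reconcentrate to 200 µl on a 100 kDa regenerated cellulose ultrafilter.** Lower cutoffs retain DDM micelles. Begin with short 3,000 × g spins, mixing gently to avoid local overconcentration.
4. Optionally, wash again with 0.1% DDM for a more thorough exchange.
5. Requantify the protein and check the filtrate, since small targets can escape.
6. At loading, add G-250 to a quarter of the DDM concentration to give the complexes charge.
7. Compare equal loads after zero, one and two washes. Use the fewest that give tight, aligned spots, because washing may split complexes.
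8. If streaks remain, fractionate on a glycerol gradient with detergent to enrich your target.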